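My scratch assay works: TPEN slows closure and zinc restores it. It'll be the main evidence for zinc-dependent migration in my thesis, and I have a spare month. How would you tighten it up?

First test whether the metal is really zinc. In aerated cultures, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Zinc occupies the chelator and blocks this too, so rescue is expected either way. Also show that the effect is on migration itself, since slower proliferation or mild toxicity would also delay closure.

In the first week, find conditions that stop division without harming the cells. Mitomycin C at about 10 µg/mL for 2 hours before scratching is a usual starting point, with EdU to confirm arrest. Low serum is gentler, but it makes TPEN more potent, so retitrate. Also titrate PSP-2, a cell-permeant Cu(I)-selective chelator, up to about 10 µM. Check caspase activation and viability at your endpoint, including for copper-loaded PSP-2.

Use the next two weeks for three or four independent experiments comparing vehicle, TPEN, TPEN plus equimolar zinc, zinc alone, PSP-2, and PSP-2 preloaded with equimolar Cu(I). Image the same positions every 15 to 30 minutes for 12 to 24 hours, and track 30 or so edge cells per condition for speed and directionality. Measure area closed with the analysis blinded, and treat each experiment as one replicate. Culture inserts help if your scratch widths vary.

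If PSP-2 slows closure and its loaded form doesn't, copper is implicated and you can't assign TPEN's effect to zinc. If only TPEN works and ICP-MS confirms that PSP-2 lowered copper, zinc is more plausible, though iron and manganese remain candidates.

Keep the final week for a second depletion method, such as Chelex-treated serum with the other metals restored, rescued by zinc alone. Start adapting those cells early. Adding copper to TPEN is a misleading control because it binds more tightly than zinc and will also rescue. If live imaging is unavailable, a short transwell assay gives good independent support.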